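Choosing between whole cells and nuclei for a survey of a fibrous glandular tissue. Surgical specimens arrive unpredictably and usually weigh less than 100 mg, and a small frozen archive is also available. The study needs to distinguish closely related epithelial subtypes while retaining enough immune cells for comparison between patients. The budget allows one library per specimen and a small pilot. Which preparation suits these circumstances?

Nuclei are the better fit. Snap freezing accommodates unpredictable arrivals, lets you process balanced batches and makes the archive usable. Nuclei also tend to represent the epithelium of fibrous tissue more faithfully, since the long digestion needed for whole cells kills fragile populations. They usually resolve related subtypes well, but immune cells, especially lymphocytes, are often underrepresented, so the pilot should focus on that.

Freeze specimens promptly, ideally within 30 minutes, in pieces of 20 to 30 mg. Mince or cut thick cryosections, then extract on ice in a mild detergent buffer with RNase inhibitor, starting with about five minutes of lysis. Optimise by microscopy before paying for libraries. Target 8,000 to 10,000 nuclei at 30,000 to 50,000 reads each, and count intronic reads. Wash well, because abundant secretory transcripts can contaminate droplets and blur the subtypes.

For the pilot, split two larger fresh specimens between cells and frozen nuclei, and add one archival sample. Decide beforehand what counts as success, such as separation of the expected epithelial subtypes and roughly 50 to 100 cells per patient in each immune population you intend to compare. At 3% immune recovery, 8,000 nuclei give only 240 immune profiles, enough for a few broad lineages. CD45 staining of an adjacent section will show whether low recovery reflects the tissue or the preparation.

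Whole cells become preferable if fine immune states are essential and the pilot shows that the epithelium survives digestion. You could then enrich CD45-positive cells and mix them back into the same library, although you would lose the archive and the natural proportions. If neither preparation passes, try probe-based 10x Flex on fixed, dissociated tissue, which also permits storage and batching.

Whichever wins, use it for the whole cohort, because differences between preparations can easily exceed those between patients.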